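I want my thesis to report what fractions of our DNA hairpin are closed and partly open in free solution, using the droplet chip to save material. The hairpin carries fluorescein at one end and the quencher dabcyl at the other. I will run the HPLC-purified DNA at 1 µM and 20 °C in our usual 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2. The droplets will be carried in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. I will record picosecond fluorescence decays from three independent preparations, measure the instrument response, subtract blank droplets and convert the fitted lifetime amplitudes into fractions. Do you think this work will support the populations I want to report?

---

Lifetime amplitudes count only molecules whose emission lasts long enough to be detected. Fluorescein decays in about 4 ns, and its Förster distance with dabcyl is roughly 4 to 5 nm. At a separation of 1.5 nm, the sixth-power dependence speeds decay about 700-fold, giving a lifetime near 6 ps, well below a typical instrument response of tens of picoseconds or more. In a closed hairpin the dyes can also touch and form an essentially dark complex. If 90% of molecules were dark, 6% short-lived and 4% long-lived, the fit would report a 60:40 split and omit most of the sample. Neither deconvolution nor blank subtraction restores that population.

The droplet surface is another possible source of bias. A droplet 50 µm across, for example, holds about 40 million hairpins at 1 µM and has about 8,000 µm² of surface. At 20 nm² per molecule, that surface could accommodate ten times the DNA present. Charged DNA has little attraction to a neutral fluorinated surface, but dabcyl is hydrophobic and perfluorooctanol provides no polymer barrier. Adsorption is therefore uncertain, yet potentially large enough to change the populations.

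The buffer is less troubling. Fluorescein has a pKa near 6.4, so over 90% should be the bright dianion at pH 7.5. Modest salt and micromolar DNA should also favour intramolecular folding over dimers, and the resulting equilibrium is the one being sought.

As planned, the work is unlikely to support the fractions, chiefly because closed molecules risk going uncounted. Measure steady-state brightness against the same hairpin lacking dabcyl at matched concentration, and divide the brightness ratio by the ratio of amplitude-weighted lifetimes. This estimates the visible fraction, allowing the amplitudes to be rescaled and the dark remainder to be assigned provisionally to closed hairpins. Make this measurement, including the decays, in a small-volume cuvette as well, which needs only about 50 pmol per sample, and treat the droplet values as free-solution populations only if the two agree.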